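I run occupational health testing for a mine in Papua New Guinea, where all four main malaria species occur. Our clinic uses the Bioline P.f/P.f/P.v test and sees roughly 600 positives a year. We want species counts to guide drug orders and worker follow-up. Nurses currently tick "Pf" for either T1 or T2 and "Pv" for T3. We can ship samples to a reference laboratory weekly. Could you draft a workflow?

The falciparum pLDH line, T2, can also detect P. malariae and P. ovale, and T2 alone appears to be their usual pattern. Your tick boxes could thus overcount falciparum while missing workers who need relapse prevention.

The change that matters most is a new box marked "malaria positive, species unresolved". Every valid T2-only test goes there, with no interim falciparum label. Count it as malaria, but leave it out of the falciparum tally until confirmed.

At the bedside, have nurses take a dried blood spot before giving drugs and write down each line individually. T1, the HRP2 line, means falciparum whether or not T2 appears, and T3 alone means vivax. Either may conceal a second species, and a negative cassette does not rule out malariae or ovale. Tell staff that band darkness cannot identify the parasite.

Treat unresolved workers straight away with a nationally recommended regimen that covers falciparum. Ship their spots for four-species PCR, or obtain expert microscopy. Call back anyone with ovale to assess relapse prevention, and pursue hrp2/3 deletions only after PCR shows falciparum. If confirmation fails, give management falciparum figures both with and without those cases.

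For planning, the falciparum fraction of the new box is about dF / (dF + 0.86M + 0.8O), where F, M and O are detectable single-species falciparum, malariae and ovale counts, and d is the proportion of falciparum giving T2 only. If you assumed 400, 40 and 20, with d of 0.03, roughly one in five would be falciparum.

Those weights are tentative, particularly for ovale, and experience varies among laboratories. Send samples of every pattern initially, compare lines with PCR species, and use your own rates. Work out specificity against each non-target species separately, since pooled figures can hide the problem and WHO scores based on falciparum and vivax cannot show it. Validate afresh if you change products.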